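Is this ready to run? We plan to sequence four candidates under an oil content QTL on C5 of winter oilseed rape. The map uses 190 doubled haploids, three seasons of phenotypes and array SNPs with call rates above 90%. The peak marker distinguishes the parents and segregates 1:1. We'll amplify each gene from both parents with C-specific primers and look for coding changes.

Best answer: Nearly, but you are judging the region only by measurements that survived a filter. When something is physically absent, the tests that report this faithfully look like failures and get thrown away. Any that respond to something similar remain, making the region seem intact.

If one parent lacks this piece of C5, specific probes there would fail in about half your lines, far below your cutoff. Your peak marker could survive, probably by reading the A homoeologue as the other allele. The QTL position would be right, but you'd be troubleshooting primers and hunting coding changes in genes that one parent doesn't have. How often this happens is unknown.

In an allopolyploid, a polymorphic 1:1 marker is no proof that both parents carry the locus. Before ordering, restore the rejected markers, arrange them by physical position, and look for adjacent failures shared by one parent and the same half of the population. If there is a block, score it as present or absent and compare oil content between the groups. Also Sanger sequence an amplicon from each parent, using primers common to A and C that span diagnostic bases. A-only peaks point to loss of C. If both parents give double peaks and the neighbours call normally, run your plan as written.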